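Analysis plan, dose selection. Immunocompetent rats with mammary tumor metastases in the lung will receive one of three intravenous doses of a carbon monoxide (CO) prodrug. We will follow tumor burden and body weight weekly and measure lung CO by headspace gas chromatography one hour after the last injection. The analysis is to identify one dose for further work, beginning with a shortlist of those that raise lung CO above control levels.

That shortlist could exclude a dose that works. In immunocompetent mice with breast cancer metastases, a CO prodrug can slow tumor growth with no measurable rise in lung CO at one hour. Whether rats behave likewise needs checking, so every dose will stay in the analysis, each paired with a group given its matched CO-depleted product. Lung CO will count as support only if it tracks response across doses. We will advance the lowest tolerated dose that meaningfully slows growth against its control, with the 95% confidence interval for the log-growth slope difference entirely below zero.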